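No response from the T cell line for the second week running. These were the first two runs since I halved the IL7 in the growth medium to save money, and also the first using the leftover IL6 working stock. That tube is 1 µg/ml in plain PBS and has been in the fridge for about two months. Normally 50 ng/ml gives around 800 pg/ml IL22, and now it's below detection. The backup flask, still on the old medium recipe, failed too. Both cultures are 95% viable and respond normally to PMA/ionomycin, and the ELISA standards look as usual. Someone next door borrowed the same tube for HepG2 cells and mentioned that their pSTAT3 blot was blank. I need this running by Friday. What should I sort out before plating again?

Replace the IL6 working stock, which has almost certainly lost its activity. At 1 µg/ml without carrier, protein sticks to the tube, and two months in the fridge adds time for degradation. Your neighbor's blank blot points the same way, since HepG2 cells normally give a strong pSTAT3 response to IL6. The IL7 cut is unlikely to be responsible because the backup flask failed too.

Thaw an untouched concentrated aliquot, or order a vial today and borrow some recently proven IL6 meanwhile. Reconstitute according to the datasheet, typically to 100 µg/ml, without vortexing. Dilute in sterile PBS with 0.1% BSA, freeze single-use aliquots at 10 µg/ml or above in low-binding tubes at minus 80°C, and make the final dilution in medium on the day.

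For Friday, use the backup flask, since it matches the conditions that gave you 800 pg/ml. Plate vehicle, fresh IL6 at 10, 50 and 100 ng/ml, the old tube at 50 ng/ml, and PMA/ionomycin. The titration covers any potency difference in a new lot. Run your real samples alongside if time is short, and coat the ELISA plate the night before harvest if your kit needs it. With spare wells, give the low IL7 culture fresh IL6 too, which will tell you whether you can keep that saving.

If you want confirmation the same day, rest some cells without cytokines for a few hours, stimulate with old or fresh IL6 for 15 to 20 minutes, and measure pSTAT3 by flow or blot. A signal with only the fresh stock settles it. Should both fail, try the fresh stock on HepG2 cells. A response there points to your line, so thaw an earlier passage. If pSTAT3 returns but IL22 doesn't, replace any other stimuli in the assay first.

Let the person next door know as well, since their blot needs repeating with fresh IL6.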